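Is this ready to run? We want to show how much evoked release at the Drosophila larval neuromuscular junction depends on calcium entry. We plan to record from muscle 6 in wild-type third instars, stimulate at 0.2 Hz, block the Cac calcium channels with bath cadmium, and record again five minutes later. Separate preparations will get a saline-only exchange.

Best answer: You are disabling one part of a machine and assigning it the whole deficit. That overstates its role whenever other parts are lost along with it. It is a real concern at this synapse, where days of RNAi against the scaffold gene Rbp also roughly halve the mRNA for the release factor Unc-13, and lower cac and Rim. Such experiments need the partners measured alongside the target.

However, neurons need time to run down transcripts and then synaptic protein. Your larvae develop normally, and your two recordings are five minutes apart, far too close for altered expression to account for the drop. Run it as written, express each response as a fraction of its own baseline, and compare cadmium with saline.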